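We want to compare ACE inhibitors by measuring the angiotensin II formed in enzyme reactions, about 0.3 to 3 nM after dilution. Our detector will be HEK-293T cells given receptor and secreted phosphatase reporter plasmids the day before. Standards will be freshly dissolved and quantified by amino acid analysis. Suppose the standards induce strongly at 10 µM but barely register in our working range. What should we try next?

Most people would first suspect a weak peptide stock, but yours will be fresh and independently quantified.

I would look at the fact that your detector is assembled anew by each transfection, with every cell taking a different share of the DNA. A population like that contains many versions of one circuit, some with too little of a component and some with far too much. This probably distorts resting output and responsiveness, so the well as a whole can misrepresent what the circuit can do.

With the angiotensin II receptor in HEK-293T, the error runs toward apparent insensitivity, and it can exceed two orders of magnitude. You might conclude that your reactions are too dilute to read without an amplifier. A large signal at 10 µM says little about the bottom of the curve, and you shouldn't count on retitrating the plasmids, which changes the mean without evening out the shares.

Your next step should be to integrate the receptor and measure the EC50 again. Put receptor and reporter in Sleeping Beauty transposons with different markers. Treat 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine. Select for about ten days, confirming that untransfected cells die. Then run standards from 1 pM to 10 µM on the pool, and check in your diluted reaction buffer that 0.3 to 3 nM gives graded signals above the vehicle mean plus three standard deviations. If that is marginal, screen a few dozen clones, and build an amplifier only if they also miss the range.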